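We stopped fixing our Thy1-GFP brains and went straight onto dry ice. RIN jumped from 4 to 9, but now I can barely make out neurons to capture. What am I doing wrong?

The likely missing step is sucrose. Soluble GFP is usually faint in plain fresh-frozen tissue, but sucrose can keep bright cells visible without fixative and with RIN above 8, perhaps by limiting freezing damage and leakage.

Perfuse with 20 ml PBS, then 20 ml of 20% sucrose in PBS, and soak overnight in cold 30% sucrose, all RNase-free. Freeze in isopentane at −40 °C and store at −80 °C. Move 8 µm sections straight from the freezer through 70%, 95%, 100% and 100% ethanol for one minute each, then xylene twice for five minutes. Vacuum dry for at least an hour and capture within three hours.

Reporters differ, so pilot one brain, checking RIN and visibility after drying. To locate any loss, inspect a spare section straight after mounting and after each step. An immediate green haze suggests leakage, while crisp cells that fade later implicate the solvents.

For brains already frozen, try minimal thaw-mounting, ice-cold 100% ethanol for 30 to 60 seconds, xylene, drying and prompt capture.

Only if the pilot fails, try rapid anti-GFP staining or a brief 0.5 to 1% paraformaldehyde perfusion without postfix, followed by sucrose. Extract fixed tissue with an FFPE kit that includes proteinase K and heating, and judge it by DV200 and qPCR as well as RIN.

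If you only need layer 5 or CA1 pyramidal neurons, regardless of GFP status, keep the fresh freezing and use a quick alcoholic cresyl violet stain.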